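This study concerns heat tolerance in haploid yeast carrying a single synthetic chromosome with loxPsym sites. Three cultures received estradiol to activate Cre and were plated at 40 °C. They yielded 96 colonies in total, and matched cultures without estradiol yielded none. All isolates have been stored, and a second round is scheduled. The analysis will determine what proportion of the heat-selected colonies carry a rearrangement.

Isolates will count as rearranged only on DNA evidence. The colony-free controls cannot reveal how many treated survivors escaped recombination and its fitness costs. Such escapers may be the majority, but prior evidence is too sparse to supply a figure for heat.

Forty randomly chosen isolates will undergo PCR spanning loxPsym sites, allowing inversions to be detected. Ten negatives, or all if fewer, will be sequenced and assessed by split reads and coverage. The primary estimate will be p + (1 − p)q, where p is the fraction positive by PCR and q is the fraction of sequenced negatives found rearranged. We will present raw counts and an interval reflecting both sampling stages.

Round two will use an invertible cassette, bounded by wild-type loxP, through which Cre heritably converts Ura+ cells to Leu+. Switching and viability curves will determine exposure time. Leucine-free plates at the lowest temperature preventing parental growth will impose both selections simultaneously. These colonies will receive their own genotyping estimate, because switching demonstrates only Cre activity. Causal claims will require cosegregation and reconstruction.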